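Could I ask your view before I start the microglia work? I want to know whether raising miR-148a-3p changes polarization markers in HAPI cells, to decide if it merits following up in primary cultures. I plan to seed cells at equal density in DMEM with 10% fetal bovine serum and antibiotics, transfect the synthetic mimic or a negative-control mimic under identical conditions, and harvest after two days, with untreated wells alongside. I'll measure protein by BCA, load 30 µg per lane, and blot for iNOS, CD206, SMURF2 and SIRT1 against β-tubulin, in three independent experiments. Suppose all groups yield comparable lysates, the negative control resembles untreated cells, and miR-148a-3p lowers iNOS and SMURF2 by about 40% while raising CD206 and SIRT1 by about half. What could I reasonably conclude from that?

My first thought is whether the mimic harms the cells, since stress could shift all four proteins. Equal loading would conceal cell loss, but substantial killing should reduce total protein yield, and the lysates are comparable. Mild toxicity remains possible, though it seems an unlikely explanation for two proteins rising by half while two fall by 40% against tubulin.

Next I wonder what else the reagents do. Transfection carriers and double-stranded RNA can activate microglia, while permeabilized cells can take up more antibiotic. The negative control shares those exposures and resembles untreated cells, so their contribution should be small. Serum and plastic influence baseline activation, but equally across groups. Sequence-specific immune sensing could escape that control, yet I would expect it to raise iNOS.

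I would conclude that raising miR-148a-3p shifts unstimulated HAPI cells towards a less inflammatory, M2-like marker profile, with lower SMURF2 and higher SIRT1, and that this merits follow-up in primary microglia. It would not yet establish direct targeting of SMURF2, a causal link to SIRT1, or altered function. In primary cultures, I would add an inflammatory challenge and cytokine measurements, followed by a 3′UTR reporter and SMURF2 rescue if the effect holds.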